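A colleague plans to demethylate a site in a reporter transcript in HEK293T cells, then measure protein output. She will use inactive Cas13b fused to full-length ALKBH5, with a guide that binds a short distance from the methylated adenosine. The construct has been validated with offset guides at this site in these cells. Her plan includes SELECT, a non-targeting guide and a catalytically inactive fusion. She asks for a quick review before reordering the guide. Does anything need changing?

Most people would start with a guide beside the site, leaving the adenosine single-stranded as ALKBH5 prefers, and here that is the right choice.

Offsetting causes trouble with a different editor, in which inactive Cas13a is joined by a short linker to the isolated ALKBH5 catalytic domain. With that construct, at SOX2 in human embryonic stem cells, guides covering the m6A can lower methylation where flanking guides fail. A tethered enzyme's reach depends on the construct's geometry, however, so that rule doesn't automatically carry over. An untested fusion would call for a comparison of overlapping and flanking guides.

Her editor is full-length ALKBH5 on Cas13b, and offset guides are already validated for it in the very setting she will use. The placement question has been answered.

She should normalise SELECT product to reporter RNA abundance, read an increase as reduced methylation without assuming complete removal, and check that the inactive fusion doesn't give the same change. She can order the offset guide and proceed as planned.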